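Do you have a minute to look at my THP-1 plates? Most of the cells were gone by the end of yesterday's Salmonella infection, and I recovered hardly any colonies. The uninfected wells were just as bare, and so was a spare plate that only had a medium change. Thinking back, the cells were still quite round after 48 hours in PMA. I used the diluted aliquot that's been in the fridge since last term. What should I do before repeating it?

Replace the PMA. It degrades when stored dilute, and round cells that lift with just a medium change almost certainly never differentiated. Your Salmonella counts were low because the cells washed away.

- Dissolve fresh PMA in DMSO and freeze single-use aliquots at -20 °C in the dark, diluting on the day.
- Run an uninfected test plate at 25, 50 and 100 ng/mL, with about 3 × 10^5 cells per well in 24-well format. Give them 48 hours, then 24 hours without PMA.
- Use the lowest dose that leaves cells flattened and attached through your full wash routine, pipetting warm medium down the wall.

If they still lift, check that the plates are tissue culture treated, test for mycoplasma and thaw an early-passage vial before infecting again.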